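Excess diamine can lower the glass transition temperature (Tg) of vinylogous urethane networks made from acetoacetylated polyols, even after it is stripped off. Assuming that Tg will simply plateau is unsafe. In branched polyglycerol networks made with 1,3-diaminopropane (DAP), Tg peaks near stoichiometry and falls at feeds of 2.4 or more amine groups per acetoacetate, where extra infrared bands also appear. Retained nitrogen stays near one per acetoacetate throughout this fall, so elemental analysis cannot establish full crosslinking.

Use a longer diamine, either 2,2′-(ethylenedioxy)bis(ethylamine) (EDO) or Jeffamine D230. Both give a plateau without the extra bands, but expect a Tg roughly 50 to 70 °C below DAP's maximum. When you need DAP, hold the feed near 1.2 amine groups per acetoacetate. This gives its highest Tg without those bands, although reprocessability at that feed is unproven.

A workable film procedure follows.

1. Dissolve 83 mg of acetoacetylated polyglycerol in 9.6 mL of THF (0.05 M acetoacetate).
2. Add EDO or Jeffamine at 1.2 amine groups (0.6 diamine molecules) per acetoacetate. For DAP, use 24 µL in 288 µL of THF.
3. Cast in a 5 cm Teflon dish, evaporate overnight at room temperature, and cure under vacuum for 1 hour at 85 °C.
4. Strip EDO or DAP under vacuum at 150 °C for 15–60 minutes. Remove Jeffamine by Soxhlet extraction with ethanol.
5. Read Tg from the second DSC heating at 10 °C/min. Look for enamine infrared bands at 1649 and 1597 cm⁻¹ and warning bands at 1739 and 1238 cm⁻¹.

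A possible explanation for the fall is that DAP attached at one end cyclizes onto its own enamine, forming a six-membered aminal instead of a crosslink. Alternatively, heating with excess DAP could cleave esters or leave acetoacetates unlinked, in which case ring size would not predict which other diamines are safe. Both fixes work whichever explanation is right.

For a different system, make films with your diamine at a feed of 1.2 and at your intended excess, strip them identically, and compare Tg and infrared spectra. If the excess lowers Tg or brings up the warning bands, lower the feed or change diamine.

This behavior is established for THF-cast films of 3 kg/mol branched polyglycerol that is 83% acetoacetylated. Other polyols, other diamines and DAP removal by extraction are untested, so do not assume excess is harmless there. By default, crosslink with EDO or Jeffamine D230 at about 1.2 amine groups per acetoacetate.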